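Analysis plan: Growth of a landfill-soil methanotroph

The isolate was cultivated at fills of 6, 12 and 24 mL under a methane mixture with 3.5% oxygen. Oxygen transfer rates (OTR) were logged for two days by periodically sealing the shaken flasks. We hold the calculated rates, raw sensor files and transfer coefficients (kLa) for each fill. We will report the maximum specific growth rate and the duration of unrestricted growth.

We will define the end of unrestricted growth as the first sustained departure of ln(OTR) from a straight line against time. The slope before that departure will give the growth rate.

At this oxygen level, we anticipate a gradual approach to the plateau. Using plateau onset, as is customary with air, could overstate the unrestricted period by several hours, and fitting through the shoulder would understate the growth rate.

Transfer equals kLa × (C* − C), where C is dissolved oxygen and the saturation value C* tracks headspace oxygen. With so little supplied, consumption appreciably lowers C* within closures and over successive cycles. We will examine the sensor files for both effects. Small dips alone will not justify assuming an abrupt transition.

To confirm transfer limitation, we will check that larger fills bend sooner and settle lower, near their respective kLa × C* ceilings. Rounding alone will not count as evidence of nutrient shortage.

Support for this curve shape is limited, and cellular oxygen affinity may also matter, so we will describe depletion only as a likely contributor.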